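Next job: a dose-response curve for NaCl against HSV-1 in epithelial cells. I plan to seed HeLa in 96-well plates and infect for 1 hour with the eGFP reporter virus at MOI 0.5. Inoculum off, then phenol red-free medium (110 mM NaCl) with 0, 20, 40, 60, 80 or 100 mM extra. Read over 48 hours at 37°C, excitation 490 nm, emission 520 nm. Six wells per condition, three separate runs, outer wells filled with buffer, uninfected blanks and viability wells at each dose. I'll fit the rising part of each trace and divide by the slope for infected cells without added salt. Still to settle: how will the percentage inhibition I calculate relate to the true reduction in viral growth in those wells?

Your readout needs each eGFP molecule to be similarly bright at every dose, so I first considered whether salt could dim it. Unlike some yellow variants, eGFP is barely chloride-sensitive at normal cytoplasmic pH. Chloride-derived hypochlorous acid can bleach it, but halving the signal would take oxidant exposure that is implausible in viable HeLa cells. I would dismiss that.

Salt also changes osmolality. Your top dose adds roughly 185 mOsm/kg, enough to slow translation and cell growth. That could matter at 80 to 100 mM, but it would generally reduce virus production along with fluorescence. Your viability wells will flag substantial toxicity, while the buffer-filled border limits further concentration by evaporation. Adding salt after adsorption keeps the starting inoculum equal.

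Finally, fluorescence reports viral gene expression. At MOI 0.5, about 40% of cells are infected initially and can glow without releasing progeny. A block confined to assembly or release would therefore be understated, whereas reduced expression, genome replication and spread all lower the slope.

I would expect your percentage inhibition, calculated as 100 × (1 − treated slope/control slope), to track the real reduction in viral growth reasonably well, without a substantial optical artefact from salt. Subtract the dose-matched blanks, fit before the plateau and interpret doses with preserved viability. Report it as inhibition of reporter growth rate, since it need not equal the percentage fall in infectious yield, which may be larger. Plaque titres at two or three doses would provide that conversion.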